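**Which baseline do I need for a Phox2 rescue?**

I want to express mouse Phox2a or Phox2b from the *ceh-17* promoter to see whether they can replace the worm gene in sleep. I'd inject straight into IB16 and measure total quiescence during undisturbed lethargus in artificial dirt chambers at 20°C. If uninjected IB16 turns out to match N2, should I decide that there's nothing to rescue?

**Accepted answer**

No, there is a phenotype to rescue. The *np1* allele cuts total quiescence, but you need to get it out of the IB16 background to see that. In the stock, a working transgene and a useless one could both give wild-type totals.

Start by testing your recipient and N2 for *fln-2(ot611)* using allele-specific PCR. Expect it in IB16. The masking could still come from some other variant, so simply repairing *fln-2* is no substitute for crossing.

Your pilot movies also offer a second readout. Use 2-second frame spacing, define sleep as over 6 continuous seconds with frame-to-frame movement below 1% of body size, and count other intervals as motion. Compare how sleep length depends on the previous motion bout in each strain. The positive dependence seen in N2 is undetectable in both original and outcrossed mutants.

Then backcross into N2 confirmed to lack *ot611*, recover *np1* homozygotes with wild-type *fln-2*, and measure them next to N2 and IB16. Inject that new line, and judge rescue on both totals and bout dependence.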